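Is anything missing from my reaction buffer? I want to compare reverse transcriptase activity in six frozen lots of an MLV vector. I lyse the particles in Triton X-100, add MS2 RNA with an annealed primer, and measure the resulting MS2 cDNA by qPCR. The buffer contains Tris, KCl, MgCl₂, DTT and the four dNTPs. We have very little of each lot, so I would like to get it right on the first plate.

Your buffer is fine. Extra ingredients matter when melittin-permeabilized MLV must copy its own genome inside the core. That reaction runs poorly on dNTPs and the core stabilizer IP6 alone, and also needs millimolar ribonucleotides, such as 6.7 mM ATP. You are releasing the enzyme with detergent and giving it an external template, so neither ribonucleotides nor IP6 are required.

Go ahead with serial dilutions of each lot, a reverse transcriptase standard curve and a no-lysate control. Compare the lots at dilutions that fall within the linear range.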